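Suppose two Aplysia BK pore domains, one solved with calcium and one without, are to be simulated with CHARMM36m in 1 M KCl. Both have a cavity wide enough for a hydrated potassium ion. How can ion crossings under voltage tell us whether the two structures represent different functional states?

A simulated current belongs to the conformations that the protein is allowed to visit. For N net crossings in time t, it is I = Ne/t, where e is the elementary charge.

N depends on cavity water, which depends on the inner helices. In the calcium-free pore, free helices move slightly together and turn hydrophobic side chains inward. Most of the water leaves, and I falls roughly tenfold. Backbone restraints block that movement, giving a current like the open pore's. The open pore conducts even when free, so the difference emerges only on release.

It follows that restraints should last just 50 ns, while water and lipids settle. Allow another 200 ns with neither restraints nor voltage. Then measure N and cavity water in ten unrestrained replicas of at least 0.5 µs at 300 mV. Since stray lipids also alter hydration, exclude them throughout with dummy atoms that weakly repel only tail carbons.

Whether real BK closes by drying is a separate question. To assign the simulated states, treat both pores identically and compare their unrestrained currents.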